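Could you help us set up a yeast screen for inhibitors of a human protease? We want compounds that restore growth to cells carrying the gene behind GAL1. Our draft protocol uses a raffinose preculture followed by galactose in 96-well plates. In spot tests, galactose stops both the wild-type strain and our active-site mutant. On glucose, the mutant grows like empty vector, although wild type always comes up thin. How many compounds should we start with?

Settle the expression level before ordering compounds. If mutating the active site cannot rescue growth on galactose, a useful inhibitor probably cannot either. Your thin glucose row suggests that leaked protease already inhibits growth through catalysis, so glucose is the more promising screening condition.

1. Retransform and keep the cells in selective glucose medium. Drop the raffinose step, which lifts repression and can enrich suppressors.
2. Match independent cultures at an OD600 of 1.0, then spot fivefold dilutions of wild type, mutant and vector on both sugars. Confirm that only wild type struggles on glucose.
3. Verify by blot that a short induction produces the mutant protein, and assay its activity in vitro. Its failure on galactose could reflect residual cleavage or a noncatalytic burden, and your plates cannot distinguish them.
4. Check that the glucose difference holds in liquid wells, with the mutant as your benchmark for rescue. If the gap is too narrow, use a titratable promoter to widen it.

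Start a small compound pilot once those controls separate reliably.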